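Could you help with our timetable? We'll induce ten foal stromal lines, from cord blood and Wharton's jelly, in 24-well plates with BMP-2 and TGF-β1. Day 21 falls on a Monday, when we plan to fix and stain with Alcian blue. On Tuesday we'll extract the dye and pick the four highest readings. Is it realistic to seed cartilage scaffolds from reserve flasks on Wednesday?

Your timetable rests on Tuesday's number, which treats a broad response as the amount of one product. Anything else giving that response gets booked as success. People who engineer sugar chains in plants face this when they judge conversion by a probe ceasing to bind: unwanted chains escape the probe too, so a poor enzyme looks efficient.

In your wells, the product is matrix laid down outside cells, but the extract also collects dye from inside them. A line with little capacity for cartilage can read about as high as a good one that way, and cost you a month of scaffold culture.

Move seeding to Friday, and spend Tuesday finding out where the blue is, since extraction erases that information. Include uninduced wells, stain at pH 1, and take coded brightfield and phase contrast pictures at 10× and 20×. Score them on Wednesday and Thursday, giving no credit for blue cell bodies, however dark. Then seed up to four lines whose extracellular staining consistently beats their controls.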